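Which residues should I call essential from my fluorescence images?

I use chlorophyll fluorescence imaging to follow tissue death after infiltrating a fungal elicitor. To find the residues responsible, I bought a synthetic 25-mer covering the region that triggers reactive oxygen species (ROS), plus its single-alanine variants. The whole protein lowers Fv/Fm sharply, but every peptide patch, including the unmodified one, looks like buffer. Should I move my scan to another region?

Best answer: A ROS-active segment can be nonlethal as a free peptide yet lethal on a carrier, so healthy images do not exclude your region. Keep the peptides for ROS. For imaging, purify the same 25-mer behind His-tagged maltose-binding protein (MBP), uncleaved. Infiltrate well above the whole protein's half-maximal dose, perhaps at 1 µM, alongside equimolar free peptide, identically purified MBP and full-length fusion. If it kills, scan with fusions. Look further only if the intact fusion repeatedly matches MBP while a longer one kills. Evidence covers one family, making this comparison your check.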